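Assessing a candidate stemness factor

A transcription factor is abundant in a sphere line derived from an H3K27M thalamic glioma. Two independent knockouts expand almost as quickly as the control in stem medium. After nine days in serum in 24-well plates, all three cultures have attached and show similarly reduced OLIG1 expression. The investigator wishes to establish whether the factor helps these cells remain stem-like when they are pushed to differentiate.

Attachment is only the first stage of the response. Two to three weeks of increased death follow, after which controls may regenerate floating spheres while knockouts do not. The comparison therefore belongs at weeks four to five, with the exact day fixed by a control pilot.

Resistant cells may number fewer than one in a hundred, so small wells are unreliable. Seed one million dissociated, serum-naive cells per uncoated T25 in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Maintain stem-medium cultures alongside to check general fitness. A reasonable, though unoptimized, regimen is a half-medium change twice weekly, with floating cells returned and no passaging.

Score ten random fields per flask in three independent experiments:

Spheres per flask = mean spheres per field × flask area ÷ field area.

At week ten, assay the factor, OLIG1 and FN1 separately in floating and adherent cells. Adherent controls can silence the factor, so a pooled lysate obscures the difference.

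Support for this approach comes from few lines. It is uninformative where controls yield no spheres after several months.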